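In living skin, mast cells with long-lived fluorescence give off little more than a third as much light as the others, although they are the brighter group in ordinary cultures. Nobody knows why. A brightness threshold borrowed from culture can therefore leave many of them uncounted.

The genome comparison program SKA2 treats short sequences seen fewer than five times as errors. With shallow sequencing, plenty of real ones are that rare, and different bacteria come out looking alike. Both cutoffs suit strong examples and selectively erase weak ones.

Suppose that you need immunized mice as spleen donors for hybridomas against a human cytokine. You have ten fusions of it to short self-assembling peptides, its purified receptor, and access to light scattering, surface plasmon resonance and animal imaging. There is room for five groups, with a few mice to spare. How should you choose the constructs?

The tempting cutoff is particle size, which would treat apparent monomers like dim cells or rare sequences and could cost you the best donors. A fusion can look monomeric by both DLS and SEC-MALS yet immunize much better than unfused antigen, although evidence is limited. Unlike a brightness or count threshold, this one cannot be repaired by lowering it, since there may be no assembly signal to recover.

1. Reject for impurity, precipitation, inadequate yield or lost binding. Set no minimum size.
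2. Flow each fusion and unfused cytokine over immobilized receptor at 200 nM for two minutes. Follow dissociation for fifteen minutes, about six times, looking for slightly slower release.
3. Inject comparably labeled fusion and unfused cytokine into opposite footpads, and follow lymph node retention for at least 72 hours.
4. Treating both measurements as hints only, pick four varied fusions, including apparent monomers.
5. Immunize alongside matched unfused cytokine, and choose donors by serum titer and blocking activity.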